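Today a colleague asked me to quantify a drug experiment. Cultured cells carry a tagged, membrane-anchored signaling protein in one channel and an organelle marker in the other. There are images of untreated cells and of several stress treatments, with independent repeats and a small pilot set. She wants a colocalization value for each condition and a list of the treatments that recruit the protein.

A quick overlap table could list a treatment as inactive when it actually sends protein to puncta right beside the organelle. Within-mask intensity would share that blind spot, and normalizing to a surrounding ring could suggest depletion. Repeats would just reproduce the error.

So my first task is to inspect intensity profiles for every treatment, since geometry can differ between drugs. If peaks always coincide, I keep overlap. Otherwise, all conditions get a proximity score.

That needs binary masks, made after median and top-hat filtering. Each sliding window scores min(m/p, p/m) × (m + p)/(2u), with m organelle pixels, p protein pixels and u pixels in either. I omit windows lacking a channel, average the rest and compare experiment means. I will lock the window size on the pilot controls, because tuning on her final data inflates significance.

Validation of this score is sparse, so I will check threshold sensitivity, omitted windows, and distances against locally randomized puncta. I can call a treatment negative only if it demonstrably worked and proximity also stayed unchanged.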